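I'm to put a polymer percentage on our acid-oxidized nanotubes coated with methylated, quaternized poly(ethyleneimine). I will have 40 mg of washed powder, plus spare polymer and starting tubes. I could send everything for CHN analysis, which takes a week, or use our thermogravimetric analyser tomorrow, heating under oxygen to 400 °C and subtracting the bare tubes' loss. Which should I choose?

Tomorrow is tempting, but the balance responds to anything that departs, and I would be giving its response one name. Such measurements run high whenever a second contributor appears in the sample and not in the blank. Antibody assays for the blood protein ANGPTL3 have a similar weakness: they count inactive single chains along with active three-chain assemblies, and so exaggerate the active amount.

What else could my balance count? The tubes are fuel too. If they burned early, I would report too much polymer and too little nanotube.

Reasoning alone can't tell me that they do, but with this kind of coating they appear to, even though bare tubes last to about 500 °C. The blank would miss that, and my figure could be two or three times too large.

So I'll wait for CHN. I'll make sure that unbound polymer and nitrogen-containing solvents are gone, dry everything thoroughly, and send all three materials in replicate, using the quaternized polymer itself because counterions change its nitrogen content. Then I'll subtract the bare tubes' nitrogen percentage from both other values, divide the coated result by the polymer result, and multiply by 100.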